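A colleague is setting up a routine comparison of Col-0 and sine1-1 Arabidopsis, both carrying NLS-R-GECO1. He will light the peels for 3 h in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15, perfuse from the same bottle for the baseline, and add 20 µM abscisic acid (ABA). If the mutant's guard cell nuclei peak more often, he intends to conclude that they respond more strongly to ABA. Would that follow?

It would not, because the baseline solution leaves a second source of peaks in the experiment. In perfused peels of both Col-0 and sine1-1, guard cell nuclei show Ca²⁺ fluctuations in this opening buffer before ABA is applied. The fluctuations depend on its 20 µM CaCl₂. His counts would mix background with hormone responses, and a difference between genotypes could lie in either. Treating both lines identically does not separate the two, and each trace would also be normalized to an unsteady reference.

The opening step is sound. The essential revision is a second bottle, identical except that it contains no added CaCl₂. Recording in this largely prevents the background without a chelator, and fluctuations still appear once ABA arrives.

He should perfuse both lines from that bottle, imaging every 10 s through a 5 min baseline and 45 min with ABA, then confirm sensor function with 5 min of 100 mM CaCl₂. He should calculate (F − F₀)/F₀ from the baseline mean and compare each genotype with its own vehicle-only runs.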